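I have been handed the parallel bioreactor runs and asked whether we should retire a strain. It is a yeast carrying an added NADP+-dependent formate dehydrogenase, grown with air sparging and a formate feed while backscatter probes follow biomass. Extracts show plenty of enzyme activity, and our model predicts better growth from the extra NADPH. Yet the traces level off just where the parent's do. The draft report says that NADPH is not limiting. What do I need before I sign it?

A biomass trace records benefit minus damage, so matching traces can conceal a lot of both. Formate inhibits respiration, and extra NADPH may push reactive oxygen species (ROS) high enough to cancel the gain. Neither our model nor the extracts would show that.

I therefore need both strains with and without 10 mg/L butylated hydroxytoluene, using three independent clones each and matched acetone. I will lower the dose if the parent suffers. Passaging and carbon-free controls will account for stored reserves.

From final biomass, I will calculate I = (treated engineered / treated parent) / (untreated engineered / untreated parent), with a log-scale confidence interval. That ratio must exceed one, and the protected construct must beat the protected parent. Equal improvement would only mean general relief.

Labs disagree about this effect, so I will check our own cells with dichlorofluorescin diacetate. If ROS stays high under treatment, I cannot decide. If it was never raised, or drops without better growth, I will examine flux, ATP and assimilation. A specific rescue, confirmed by menadione preconditioning, means we keep the strain.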